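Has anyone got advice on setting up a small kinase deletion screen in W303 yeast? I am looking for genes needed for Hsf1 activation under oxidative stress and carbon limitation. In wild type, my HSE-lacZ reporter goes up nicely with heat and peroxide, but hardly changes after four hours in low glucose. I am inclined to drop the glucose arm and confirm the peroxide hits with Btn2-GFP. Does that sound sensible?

Results like yours can arise because a reporter shows Hsf1 activity through one promoter, one protein and one assay. A synthetic heat shock element (HSE) driving lacZ can pick up peroxide while being nearly blind to starvation. Btn2-GFP and Hsp26-GFP can lean the other way, even though all three respond well to heat. Different stresses may favor different promoters, though that is unproven. Your plan could thus abandon a real glucose response and then lose the peroxide response at confirmation.

Here is what I would do instead.

1. Make separate HSE-lacZ, Btn2-GFP and Hsp26-GFP strains in each background, tagging at the native loci. Measure β-galactosidase per milligram of protein, and blot the fusions relative to actin.

2. Stay between OD600 0.2 and 0.8. Crowded cultures induce poorly with heat, and stationary cells have abundant Hsp26.

3. Check each reporter by moving cells from 30°C to 42°C for 20 minutes. This vouches for heat only.

4. Spend most of your effort piloting all three against both stresses over doses and times. Bracket 3 mM peroxide for 30 minutes. Follow 0.05% against 2% glucose for several hours, and expect a small effect. Give mocks the same medium change.

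5. Work out treated divided by mock for every combination, and match each stress to the reporters that rise reliably in wild type. Any new stress needs all three.

6. Count a single responder as a candidate. If none responds, say that you did not detect activation.

7. Mutate the responding promoter's HSEs to test Hsf1 dependence, because Msn2 and Yap1 also feed into native genes.

8. Screen your kinases with the matched reporter, using a second stress as a function check. Choose it carefully, since deleting SIR2 can abolish lacZ induction by heat while sparing peroxide, and deleting YAP1 can do the reverse.

The starvation evidence for lacZ is slim, and labs have had mixed outcomes, so verify the pattern in your W303 before scaling up.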